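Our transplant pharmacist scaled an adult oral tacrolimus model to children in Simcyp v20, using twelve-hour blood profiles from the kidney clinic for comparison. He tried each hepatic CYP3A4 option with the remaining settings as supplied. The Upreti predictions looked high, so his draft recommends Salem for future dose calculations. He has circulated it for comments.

The draft cannot yet blame the liver function. Choosing Salem also loads a maturing gut curve, whereas choosing Upreti leaves the gut without ontogeny. Only about a fifth of absorbed tacrolimus escapes the intestine, so understated gut activity can roughly double predicted AUC. He should set intestinal CYP3A4 by hand and compare both livers under each of three gut curves: maturing, flat and Upreti. Using Upreti in both organs may remove most of the excess. Evidence is limited and conflicting, so he must check errors across ages and watch for underpredicted troughs.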